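Two blank stains can persuade a microscopist that a protein is absent. Yet mouse tissue containing a long repeat protein can stay blank with antibodies against both its tag and its repeat, possibly because its shape hides it. Both stains need accessible protein, and tests with one vulnerability can deliver one wrong answer.

Users of our insect facility bring us questions like this.

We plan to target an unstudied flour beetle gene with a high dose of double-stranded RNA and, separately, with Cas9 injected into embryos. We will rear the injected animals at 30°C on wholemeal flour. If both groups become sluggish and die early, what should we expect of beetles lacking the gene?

Your two tests also meet at a vulnerable point, where one verdict can arise for the wrong reasons. Poor health is as ambiguous as a blank section: each treatment could cause it separately, exaggerating the gene's importance.

Those beetles might be sick or quite normal. In fruit flies, RNAi and somatic CRISPR can agree on immobility that germline nulls lack. We only suspect this in beetles, so before claiming a requirement, breed two independent, sequenced null alleles and score animals carrying both at 30°C. If they are healthy, give each reagent to nulls and wild types. Compensation should shield the nulls, whereas an artifact should harm them too.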